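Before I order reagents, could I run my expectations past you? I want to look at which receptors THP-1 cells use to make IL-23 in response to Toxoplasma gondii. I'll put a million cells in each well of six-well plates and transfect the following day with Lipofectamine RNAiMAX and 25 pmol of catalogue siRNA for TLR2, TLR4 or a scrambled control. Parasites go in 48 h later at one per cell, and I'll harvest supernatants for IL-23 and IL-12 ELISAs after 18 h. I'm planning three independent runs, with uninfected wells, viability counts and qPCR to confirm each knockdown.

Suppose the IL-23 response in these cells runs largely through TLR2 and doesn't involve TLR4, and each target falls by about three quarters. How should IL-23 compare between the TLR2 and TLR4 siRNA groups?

An siRNA directs cleavage through near-perfect pairing over about 19–21 bases. Could the TLR4 reagent also lower TLR2, then? The receptors share a protein architecture, but their mRNAs are quite divergent, and catalogue designs are screened against such matches. Your dose is also modest, roughly 10 nM, so substantial cross-silencing is unlikely.

IL-23 should therefore be clearly lower with TLR2 siRNA, while the TLR4 group stays close to the scrambled control. I would expect a partial drop, since about a quarter of the TLR2 remains and receptor level need not translate proportionally into cytokine. Infected TLR2 knockdown wells should still read above uninfected ones. Go ahead and order.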